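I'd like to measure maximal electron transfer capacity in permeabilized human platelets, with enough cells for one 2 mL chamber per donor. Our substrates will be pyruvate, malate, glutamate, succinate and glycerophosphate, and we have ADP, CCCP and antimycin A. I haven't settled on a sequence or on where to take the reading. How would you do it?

With several fuels sharing a chamber, the final rate is the maximum only if none of them suppresses respiration. The recognised offender in platelets is octanoylcarnitine, which at 0.5 mM can lower uncoupled NADH-linked flux by an unknown mechanism and make capacity look too small. Your list contains no acylcarnitine, so the ordinary cumulative run is appropriate and one chamber will do.

Start with pyruvate, malate and ADP, then add glutamate, succinate and glycerophosphate. With everything present, titrate CCCP in small steps until flux stops rising. Finish with antimycin A, subtract the residual rate from the highest uncoupled plateau, and report that as capacity.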